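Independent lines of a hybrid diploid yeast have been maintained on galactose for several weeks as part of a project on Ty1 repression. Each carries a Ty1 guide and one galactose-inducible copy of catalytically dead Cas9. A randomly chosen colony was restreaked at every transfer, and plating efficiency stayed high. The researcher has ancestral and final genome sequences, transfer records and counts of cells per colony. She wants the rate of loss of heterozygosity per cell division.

The estimate follows from asking how many divisions gave each line an opportunity to change.

With an active nuclease aimed at dispersed repeats, elapsed time would not answer that question. Continued cutting kills most cells, and the survivors have usually lost their single CAS9 copy, probably as a result of the damage. They retain a few alterations from an exposure of unknown length, so dividing by all their generations would be misleading.

Here the protein is catalytically dead. It binds without cleaving, so there is no lethal cutting to escape, as the high plating efficiency also suggests. The standard mutation accumulation calculation is appropriate.

First, count divisions. A colony of N cells grown from one founder represents about log2(N) generations. After T rounds of colony growth, a line has passed through g = T × log2(N) generations.

Second, describe how events arise. If they occur independently at a steady rate u per division, and random picking preserves them with little selection, a line's count is approximately Poisson with mean u × g.

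Third, count the events. Compare each line with the ancestor, scoring each new tract of homozygosity once, however many markers it spans. Keep lines with no events in the data.

Fourth, pool the lines. Let K be the total number of events and G the sum of their generations. Independent Poisson counts add, so K has mean u × G, and the likelihood is greatest at u = K/G.

Fifth, attach an uncertainty. The standard error is approximately the square root of K, divided by G. Use an exact Poisson interval when K is small, and check that variation among lines is not much greater than the model predicts.

The result describes this strain under these growth conditions. Learning whether binding at Ty1 influences the rate would require matched lines without the guide, analyzed in the same way.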